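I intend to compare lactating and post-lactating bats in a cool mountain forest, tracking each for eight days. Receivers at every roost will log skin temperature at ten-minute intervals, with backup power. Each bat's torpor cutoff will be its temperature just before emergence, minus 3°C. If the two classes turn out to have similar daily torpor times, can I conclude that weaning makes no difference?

Gaps in the record are the usual concern, but receivers with backup power at every roost should deal with those.

I would look instead at the baseline, which is measured separately in each group you want to compare. When a baseline itself differs between groups, correcting by it can invent a difference or erase one. Urine chemists meet this when they divide by overall urine concentration: heavy drinking lowers that reference, so a compound whose concentration stays level appears to rise.

Your baseline can fall too. Post-lactating females in cool places are especially liable to stay cold for days and show cold skin even as they leave. Their cutoffs then sink, and torpid hours count as normal. Similar totals could therefore conceal a real increase after weaning.

So I would not draw that conclusion from a pre-emergence anchor, nor from the mode, which can also lie within torpor. Pool each bat's valid readings across all eight days, take the 80th percentile and subtract 3°C. Score torpor when at least two consecutive readings fall below that value. The rule is workable, though not physiologically validated.

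Then draw the percentile on every trace and compare cutoffs between classes. It represents a warm bat only if more than about a fifth of the readings are warm. Where it falls in a cold stretch, report that bat's durations as lower bounds.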